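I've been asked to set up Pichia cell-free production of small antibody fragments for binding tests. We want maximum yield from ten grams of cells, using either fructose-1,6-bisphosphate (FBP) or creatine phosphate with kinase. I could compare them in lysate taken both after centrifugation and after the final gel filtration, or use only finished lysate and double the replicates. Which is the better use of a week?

The second option tests dissimilar candidates under a single regime. If they tolerate it unequally, I'll mostly measure tolerance. Fly strains in sealed wells show this: weekly plate changes make some look short-lived, probably because they cope badly with condensation.

FBP would be my vulnerable strain. It depends on native glycolysis, which filtration probably deprives of small molecules, while the creatine system is complete as supplied. Extra replicates would just make me surer about rejecting FBP.

I'll take the first option. Unfiltered Pichia lysate can reverse the order, putting FBP about twofold ahead, though that's thinly supported and needs checking for our fragments. NAD and phosphate apparently can't undo filtration, and NAD can reduce unfiltered yields. I'll express one fragment in all four combinations, starting with 20 mM fuel and 35% lysate, then optimise each fuel separately.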